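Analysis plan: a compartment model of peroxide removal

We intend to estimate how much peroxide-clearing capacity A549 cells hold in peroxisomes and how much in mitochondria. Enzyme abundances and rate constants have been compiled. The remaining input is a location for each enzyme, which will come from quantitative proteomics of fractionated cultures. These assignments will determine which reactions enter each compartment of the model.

Assignments need distinguishable profiles, which impure pellets can supply. We will disrupt cells gently, remove intact ones at 200 × g, and quantify nine sequential pellets (up to 120,000 × g) plus supernatant, scaling profiles to unit sum.

Probably by exploiting size, this can separate peroxisomes from mitochondria better than equilibrium 8–18% iodixanol. Support is limited to one human line, and outcomes elsewhere differ: denser iodixanol after pelleting resolves them in mouse liver, peroxisomes being denser. Before modelling, we will verify marker separation and merge unresolved classes, watching the weakest pairs: peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion.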